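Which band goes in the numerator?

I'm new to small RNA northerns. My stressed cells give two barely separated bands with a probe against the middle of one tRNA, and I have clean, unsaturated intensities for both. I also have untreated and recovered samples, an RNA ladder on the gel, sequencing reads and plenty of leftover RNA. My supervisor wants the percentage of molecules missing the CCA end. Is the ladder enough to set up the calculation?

Test the 3′ ends before choosing a numerator. Strip off attached amino acids with mild alkali, then use a splint matching the complete CCA end to ligate an adapter. Blot this next to a reaction without ligase. The band that gets pulled up into a larger product is the intact tRNA. As an alternative, CCA-adding enzyme should merge the tailless band into the intact one, whether that means moving up or down.

A ladder cannot settle this, because so small a length difference does not reliably set the order. The best documented example is tRNA-Thr from starved Trypanosoma brucei. On an 8% polyacrylamide/7 M urea gel, losing three nucleotides puts it above the mature band. Someone choosing the lower band there would report the intact percentage as the trimmed percentage. Your direction has to be found experimentally.

Check that your candidate survives the alkali, gives no leader or trailer signal, and tracks tailless reads through stress and recovery. Then calculate 100 × trimmed / (trimmed + intact), leaving out any half-length fragments.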